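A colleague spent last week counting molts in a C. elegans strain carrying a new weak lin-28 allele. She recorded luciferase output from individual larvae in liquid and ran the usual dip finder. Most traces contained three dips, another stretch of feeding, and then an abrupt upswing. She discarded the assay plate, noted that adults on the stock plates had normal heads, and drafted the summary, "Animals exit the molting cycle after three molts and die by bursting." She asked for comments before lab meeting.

Neither conclusion follows yet. The upswing sits where a fourth dip belongs, so it could be a molt in which the pharyngeal cuticle stayed stuck. The dip finder would miss that attempt. Normal heads on stock plates do not exclude it, as the problem can be specific to liquid.

She should rerun the assay, stop after the upswings, and mount worms from identified wells, including any of this strain with unremarkable traces. Under differential interference contrast, old cuticle anchored through the mouth plug, possibly with a partly extracted pharynx, would establish failed shedding. Tissue forced out of the vulva would establish bursting. Late embryos inside would weigh against sudden death without proving a vulval fault.

The imaging is essential because this trace shape has been tied to anatomy only in lin-28; lin-46 animals, and its brightness remains unexplained.

If shedding failed, her summary should read, "In liquid culture, these animals complete three molts and attempt a defective fourth." If they burst, she can claim only that they molt at least three times.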